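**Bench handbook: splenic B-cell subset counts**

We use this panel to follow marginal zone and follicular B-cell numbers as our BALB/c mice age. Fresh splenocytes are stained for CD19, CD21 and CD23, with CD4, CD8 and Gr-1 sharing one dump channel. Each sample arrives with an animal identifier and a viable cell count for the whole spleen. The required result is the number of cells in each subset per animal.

Keep CD4 in this dump channel. It would have to come out for rat spleen, where most marginal zone B cells are CD4-positive and nearly half are about as bright as CD4 T cells. There, the gate would be expected to discard much of that subset while retaining follicular cells. This colony consists of mice, and mouse marginal zone B cells lack CD4, so standard exclusion is appropriate.

1. Filter the suspension and keep it cold. This limits clumping and cell death, both of which distort counts.
2. Dispense equal cell numbers into each tube and block Fc receptors. Equal loading keeps staining comparable, and blocking reduces unwanted antibody binding.
3. Add the full panel at titrated concentrations, incubate in the dark, and wash. Include a viability dye according to its instructions, because dead cells bind antibodies nonspecifically.
4. Run single-color controls and set compensation. Uncorrected spillover could push B cells into the dump gate.
5. Select live single leukocytes, and record their event count. This is the denominator that corresponds to the whole-spleen count.
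6. Select dump-negative, CD19-positive events. The dump removes T cells and granulocytes, while CD19 positively identifies B cells.
7. Plot CD21 against CD23. Marginal zone cells are CD21-high and CD23-low, whereas follicular cells have intermediate CD21 and high CD23. Both markers are needed because either alone leaves overlap.
8. Acquire enough events to define the marginal zone population clearly. It is the smaller subset, so it limits precision.
9. Divide each subset's events by the denominator from step 5, and multiply by the viable leukocytes per spleen. Absolute numbers distinguish a real change in one subset from the expansion of another.

Enter both counts beside the animal's age. No correction for the CD4 exclusion is required.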